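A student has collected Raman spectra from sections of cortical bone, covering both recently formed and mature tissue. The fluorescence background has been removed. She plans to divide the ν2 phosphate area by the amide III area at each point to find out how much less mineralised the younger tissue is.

**1. Why would simple integration mislead her?**

Organic matrix adds a shoulder near 393 cm⁻¹, spanning about 380–410 cm⁻¹. Counting it inflates her ratios, especially in young tissue.

**2. Could she start her baseline on that shoulder?**

No. The raised line would subtract real phosphate signal.

**3. How should she obtain the area?**

She should fit 375–500 cm⁻¹ with five non-negative Gaussians: one organic, held near 392 cm⁻¹, and four phosphate, started near 420, 430, 450 and 460 cm⁻¹. She then sums only the four phosphate areas.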